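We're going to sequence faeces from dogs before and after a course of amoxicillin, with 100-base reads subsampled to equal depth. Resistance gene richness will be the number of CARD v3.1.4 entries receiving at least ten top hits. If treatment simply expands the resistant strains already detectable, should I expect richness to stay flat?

Best answer: You're counting database labels as though each were a separate gene. When several labels cover identical sequence, reads from one source can be shared among them. As the source grows more abundant, more of those labels may cross a fixed threshold.

Expansion alone could therefore raise your richness and look like acquisition of new genes. Whether it does depends on what the dogs carry, but your release has a known example: OXA-33 and OXA-140 are just shorter copies of OXA-4.

To find out, retain tied best hits and calculate the ambiguous fraction for each entry. Align the detected references with their families, and collapse any that sit wholly inside a longer allele. That allele becomes your candidate, however few hits it drew and however common its relatives are. Assemble the samples from both time points to confirm the complete genes, then recount, keeping variants separate where their sequence differences have independent support.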